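A restriction enzyme cannot cut a site lying in a single-stranded gap. Replication researchers use this to isolate DNA copies that restarted beyond damage, leaving such a gap. However, copies of the other strand can also survive, for unknown reasons, and join the same gel band. The band overstates restart until a second separation exposes its strands.

Similarly, a protein with six subunits can leave a sizing column where four are expected, because shape and dissociation affect elution as well as mass. It seems to confirm a four-subunit structure until weighed independently. In both cases, one position admits more than one identity.

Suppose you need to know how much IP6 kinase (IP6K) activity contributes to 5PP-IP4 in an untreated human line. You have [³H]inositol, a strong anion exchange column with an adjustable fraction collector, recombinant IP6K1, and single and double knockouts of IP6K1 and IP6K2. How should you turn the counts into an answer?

The 5PP-IP4 peak is your gel band or column position, and it too appears to have another occupant, so taking it whole overestimates the compound. Here the most accessible second property is dependence on the enzyme. Evidence from one line shows that the peak can fall strongly on complete IP6K loss, so don't dismiss it as contaminant either.

1. Use the double knockout, confirming that IP6K3, IP7 and IP8 are undetectable.
2. Label it beside wild type for about five days in inositol-free medium with dialyzed serum. Extract with cold 1 M perchloric acid.
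3. Run standards for 5PP-IP4 and the earlier I(2,3,4,5,6)P5. Integrate these peaks separately, because the earlier one rises in the knockout.
4. Normalize to lipid counts and obtain R, knockout over wild type at the 5PP-IP4 position, in at least three experiments.
5. Report 1 − R as the IP6K-dependent share, assuming an unchanged contaminant, and call the remnant unidentified.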